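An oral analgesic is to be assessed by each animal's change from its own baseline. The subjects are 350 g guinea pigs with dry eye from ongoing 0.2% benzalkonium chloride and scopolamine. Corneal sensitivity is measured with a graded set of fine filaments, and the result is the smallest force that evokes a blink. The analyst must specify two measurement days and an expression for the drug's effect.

Place the baseline at about day 21, and continue induction through the final reading. The reason follows from what a threshold contains.

Write the blink force as F(t) = N + I(t) − S(t) + A(t). Here N is the normal threshold, I is numbness from injury, S is sensitization, and A is analgesia. This is simple bookkeeping, in which lower force means greater sensitivity. From an untreated baseline,

ΔF = ΔI − ΔS + A.

Around day 10, the cornea is swollen, sometimes ulcerated, and nearly numb, so I dominates. By day 21, acute injury has mostly subsided despite continued exposure, and S dominates. An early baseline thus adds a large negative change that can swamp A, whichever instrument is used.

Waiting makes ΔI small. However, sensitization tends to keep growing, so concurrent vehicle animals are needed to remove ΔS:

A ≈ mean ΔF(drug) − mean ΔF(vehicle).

The procedure follows.

1. Measure N before induction, include saline controls, and arrange veterinary monitoring and humane endpoints for worsening ulcers.
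2. Instill 0.2% benzalkonium chloride bilaterally three times daily, and inject 0.5 mg scopolamine hydrobromide subcutaneously four times daily. Do not allocate or declare failure during the numb phase.
3. On day 21, record blinks and eyelid opening, then increase filament force until two of three touches evoke blinking.
4. Randomize animals with persistent dry eye, largely resolved edema and ulcers, and force thresholds below those of controls. Reassess the others' welfare and retest later.
5. Treat on days 22–35, maintaining both agents so that withdrawal adds no further change, and measure again on day 35.
6. Confirm that vehicle animals remain hypersensitive and treated corneas have not deteriorated, since rising I mimics A.

The early numbness has only been described qualitatively, by one laboratory. Check the course with your own filaments and a slit lamp over at least three weeks.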